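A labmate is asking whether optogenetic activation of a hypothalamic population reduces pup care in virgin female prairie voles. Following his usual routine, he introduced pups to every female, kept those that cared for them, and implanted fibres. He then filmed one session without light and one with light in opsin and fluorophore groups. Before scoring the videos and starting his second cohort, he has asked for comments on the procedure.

The screening step is my main concern, followed by the unlit session. Both let a virgin practise parenting before the circuit is challenged. In mice, a single such encounter can leave care resistant to perifornical Ucn3 activation. A small effect in these videos therefore would not show that the circuit is unimportant in inexperienced voles. Support for this order effect is limited to one mouse circuit, so he should pilot both starting orders if numbers allow.

The second cohort should skip screening and meet no pups during tether habituation. Every female, including fluorophore controls, should then receive light ON, OFF and ON at fixed intervals, such as one day. He should limit each encounter to five minutes from first snout contact, stopping immediately if a pup is bitten.

He should record retrieval and nest time with pups, retain non-retrievers with censored latencies, and test the group-by-session interaction. Any deficit is expected mainly in the last session, so similar groups on day one are no reason to quit. He should also confirm that controls improve and that light does not impair movement.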